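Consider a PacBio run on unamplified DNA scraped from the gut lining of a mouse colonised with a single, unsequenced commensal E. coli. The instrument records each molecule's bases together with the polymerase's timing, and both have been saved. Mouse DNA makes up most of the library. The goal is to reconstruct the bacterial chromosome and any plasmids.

Subtracting mouse alignments leaves bacterial molecules plus unplaced mouse repeats, which can assemble into tangles and spurious plasmids. A second criterion is therefore needed. Dam methylates adenines at its recognition sites in E. coli, mice lack it, and the mark alters polymerase timing. Each molecule thus reports its origin without a bacterial reference. Call 6-methyladenine from the kinetics and assemble only unaligned reads with at least three confidently called Dam sites, half or more methylated. These cutoffs are unvalidated and borrowed from nanopore work, so verify that mouse reads almost never pass.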